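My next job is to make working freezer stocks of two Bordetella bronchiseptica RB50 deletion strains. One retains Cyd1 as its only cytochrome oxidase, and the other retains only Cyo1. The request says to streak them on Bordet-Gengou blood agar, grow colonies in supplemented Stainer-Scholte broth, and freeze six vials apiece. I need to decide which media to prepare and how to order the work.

I will inoculate the broth directly from the blood plates, as requested. The words "only cytochrome oxidase" make me pause, because a strain left with just Cta1 can fail at that transfer and needs to go through Stainer-Scholte agar first. Mine retain Cyd1 and Cyo1, though, and both grow in this broth with routine handling. There is also no Cta1-only culture in this job whose history I would have to match.

That leaves a short list of materials: Bordet-Gengou plates with 6% defibrinated sheep blood, supplemented broth, sterile glycerol and twelve cryovials.

I will streak each strain, incubate at 37°C, and look at the plates after two days, waiting longer if the colonies are not ready. After checking purity, I will pick into broth and shake at 37°C until the cultures are well grown. Then I can add glycerol to our usual concentration, fill the vials and store them at −80°C, handling one strain at a time to prevent swaps.

The request needs no changes, so I will follow it as written.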